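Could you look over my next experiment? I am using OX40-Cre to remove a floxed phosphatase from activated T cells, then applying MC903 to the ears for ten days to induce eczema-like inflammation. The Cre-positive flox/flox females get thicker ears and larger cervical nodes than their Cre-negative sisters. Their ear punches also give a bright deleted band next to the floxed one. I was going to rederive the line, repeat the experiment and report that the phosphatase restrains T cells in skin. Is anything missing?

Hold off on rederiving. OX40-Cre recombines extensively in healthy epidermis and hair follicles, which probably explains that band. Test sorted B cells for inherited deletion and sorted keratinocytes for local deletion. Meanwhile, regard your mice as lacking the phosphatase in both skin and T cells, which sister controls cannot disentangle. Reconstitute irradiated, congenically marked, Cre-negative hosts with Cre-positive flox/flox or Cre-only marrow. Wait eight to twelve weeks, verify chimerism, then apply MC903. Also give wild-type marrow to mutant and control hosts. Your claim requires the swelling to follow donor genotype.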